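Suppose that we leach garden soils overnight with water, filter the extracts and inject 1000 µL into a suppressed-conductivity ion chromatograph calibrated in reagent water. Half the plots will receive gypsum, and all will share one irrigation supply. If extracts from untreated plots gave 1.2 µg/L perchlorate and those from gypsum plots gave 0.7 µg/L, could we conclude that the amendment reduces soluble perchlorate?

The treatment changes what enters the instrument alongside the analyte. Material introduced upstream can impair detection, so that a measurement failure looks like a scarcity of target. In sequencing, steps that remove human cells from blood cultures can leave extracts that disable nanopores, probably by carrying contaminants forward.

Gypsum is calcium sulfate. Its extra sulfate would enlarge the major-anion peak on whose tail perchlorate must be integrated, so the apparent benefit could be analytical.

In drinking water alone, large injections can understate perchlorate near 1 µg/L by 30–50%, increasingly so at higher volumes and lower levels. Thus even a precise 0.7 µg/L may exceed 1 µg/L. The effect varies among laboratories, and in soil extracts remains a suspicion to test. Add 1 µg/L to both kinds of extract, and compare the gains with a reagent-water standard at 500 and 1000 µL, aiming for 85–115%. Because additions can understate the loss at the original level, confirm the difference by mass spectrometry before crediting the gypsum.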